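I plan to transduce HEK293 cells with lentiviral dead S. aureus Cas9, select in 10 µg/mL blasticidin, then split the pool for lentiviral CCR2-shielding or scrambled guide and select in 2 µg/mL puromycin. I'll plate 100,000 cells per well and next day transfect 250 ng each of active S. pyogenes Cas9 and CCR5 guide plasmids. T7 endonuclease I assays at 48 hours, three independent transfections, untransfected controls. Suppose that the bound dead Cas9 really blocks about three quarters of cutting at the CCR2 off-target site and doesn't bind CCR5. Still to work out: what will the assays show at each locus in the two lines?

The signal begins with cutting in transfected cells. The two Cas9 orthologues use different guide scaffolds, so the resident guide should not redirect the active enzyme, and the CCR5 guide should not load the dead one. Constant dead Cas9 expression might affect growth, but both lines come from one selected pool and undergo the same second selection. Only a guide-specific effect would separate them. Mimicking a fourfold reduction would require a major loss of transfection or of edited cells within 48 hours, which is unlikely and would also show at CCR5.

Cuts next become perfect repairs, small indels or larger rearrangements. CCR2 and CCR5 are close neighbours on chromosome 3, so simultaneous cuts can delete or invert the intervening DNA. Those alleles lose a primer pairing and drop out of both assays. Shielding should return some of them to the pool as ordinary CCR5 indels, perhaps raising that signal slightly. They would have to be a large share of edited alleles to change the overall pattern, whereas small indels usually predominate.

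The remaining alleles are amplified, reannealed and digested. Primers must distinguish these homologous genes, and the untransfected controls will reveal any bands from co-amplification or existing heterozygosity. Cleavage is slightly nonlinear with editing. As a rough illustration, a fall from 20% to 5% indels gives ideal cleaved fractions of 36% and 10%, so the contrast is only mildly compressed.

The assays should therefore show clear, similar CCR5 cleavage in both lines. CCR2 cleavage should be evident in the scrambled line and fall to roughly a quarter to a third of that in the shielded line. If unshielded CCR2 editing is only a few percent, the shielded bands may be invisible, which would indicate editing below the detection limit and not complete protection.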